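Why might a longer experiment reveal less? In a pooled stem cell screen, potent differentiation factors change gene expression within a day. The cells carrying them then divide less and die more, while their neighbours multiply. After several days, some of the best factors have too few cells to score.

Monkey blood cells offer a second example. Their interferon response is stained by trapping the protein inside them with a secretion blocker. In a species whose response is brief, adding the blocker late traps almost nothing. Both assays can arrive after the response has passed.

Exercise

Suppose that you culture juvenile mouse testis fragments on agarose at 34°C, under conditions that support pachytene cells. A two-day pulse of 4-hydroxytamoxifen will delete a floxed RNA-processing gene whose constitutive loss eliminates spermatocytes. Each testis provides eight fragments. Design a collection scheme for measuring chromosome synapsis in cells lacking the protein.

Solution

The treatment starts a process that may destroy its own evidence, and such effects look smaller the longer one waits past their peak. The drug pulse corresponds to induction in the screen, deficient spermatocytes to the strong hits, and undeleted cells to their thriving neighbours. Late fragments could therefore suggest both poor deletion and normal synapsis. The blood assay shows that windows vary between systems, but its trapping remedy has no equivalent here.

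In intact mice, spermatocytes can lose a protein within days, without division, and then die without successors. Explants may behave similarly, but their timing must be measured. Fix fragments 0, 2, 4, 6 and 8 days after washout, with drug-treated, unfloxed controls at each time to reveal losses caused by culture. On sections, count pachytene cells per tubule and co-stain for the protein. Multiply count by negative fraction to estimate usable yield. Measure synapsis at the earliest time when most cells are negative and numbers still approach those of controls.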